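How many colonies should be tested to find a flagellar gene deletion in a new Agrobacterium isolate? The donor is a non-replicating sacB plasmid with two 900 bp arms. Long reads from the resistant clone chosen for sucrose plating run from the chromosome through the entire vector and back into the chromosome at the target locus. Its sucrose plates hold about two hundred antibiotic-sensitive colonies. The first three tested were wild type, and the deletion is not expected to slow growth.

A deletion requires two successive events, so P(deletion) = P(integration) × P(deletion given integration). In strains where the first factor is nearly zero, screening cannot compensate, and a replicating donor is warranted. Here the reads establish integration, making that factor one. Ordinary screening therefore applies.

Equal arms suggest that a fraction p of about one half will resolve to the deletion. Missing it in n independent colonies has probability (1 − p)^n, or one in eight for three colonies. Even at p = 0.1, thirty colonies give about 95% odds of success. Test thirty with primers outside the arms.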